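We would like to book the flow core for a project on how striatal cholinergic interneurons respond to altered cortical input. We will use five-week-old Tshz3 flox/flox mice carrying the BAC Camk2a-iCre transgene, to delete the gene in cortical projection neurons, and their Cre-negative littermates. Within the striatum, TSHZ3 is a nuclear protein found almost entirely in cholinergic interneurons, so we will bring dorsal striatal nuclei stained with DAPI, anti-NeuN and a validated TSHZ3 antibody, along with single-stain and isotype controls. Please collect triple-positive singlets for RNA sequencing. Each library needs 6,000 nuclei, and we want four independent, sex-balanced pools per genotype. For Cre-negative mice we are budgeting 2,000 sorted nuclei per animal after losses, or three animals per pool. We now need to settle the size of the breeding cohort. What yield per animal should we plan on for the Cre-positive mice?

The sort depends on TSHZ3, which is the product of the gene being deleted. I can only carry the yield of 2,000 nuclei over to Cre-positive mice if their cholinergic interneurons escape recombination, so the real reach of the driver matters more than its intended target.

Camk2a-iCre is active broadly in the postnatal forebrain, including the striatum. Recombination in medium spiny neurons would hardly affect this gate, since they largely lack TSHZ3 anyway. It is tempting to assume that cholinergic interneurons are spared because Camk2a is associated with projection neurons. But even weak or transient Cre expression can delete a gene permanently, and a BAC transgene need not follow the familiar protein pattern. I think deletion in these interneurons is a substantial risk, and by five weeks there has probably been time for much of the protein to disappear.

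The antibody validation does not reassure me on that point, because a specific antibody should lose its signal after deletion. Single-stain and isotype controls address spillover and background, while DAPI and NeuN cannot distinguish these rare cells from their neighbours. The interneurons could be present in normal numbers and still leave the gate nearly empty.

Pooling more animals would not repair this. It would collect cells that escaped deletion, along with a greater share of false positives, and compare them with the whole population in controls. An independent cholinergic marker could recover the missing nuclei, but their RNA would then reflect their own loss of Tshz3 as well as altered cortical input.

I would therefore budget on no dependable Cre-positive yield for now. I expect it to fall well below 2,000, possibly near zero, although I cannot give a reliable fraction. Before expanding the colony or booking the sort, stain sections from about three five-week-old mice per genotype for ChAT and TSHZ3. If cholinergic cell numbers and nuclear staining are preserved, provisionally use the control yield, with four mice per pool if each must be evenly split by sex. If TSHZ3 is lost, the project needs a cortex-restricted deletion before you breed the cohort.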